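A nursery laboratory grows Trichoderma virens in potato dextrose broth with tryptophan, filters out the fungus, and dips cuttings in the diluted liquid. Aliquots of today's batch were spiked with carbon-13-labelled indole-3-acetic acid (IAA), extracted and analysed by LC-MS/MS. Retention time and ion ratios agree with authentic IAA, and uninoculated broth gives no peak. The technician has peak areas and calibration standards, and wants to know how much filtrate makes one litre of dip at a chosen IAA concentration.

Begin with where the cuttings' IAA is made. A broth measurement misleads when it is used to predict what a living fungus will secrete in dilute plant medium, where output can be undetectable even with tryptophan. Here the fungus is removed and the measured broth is itself applied. Its IAA has also been identified by mass spectrometry, so nothing rests on the position of a stained spot. Ordinary calibration and dilution are therefore right.

1. Each peak area is proportional to the amount of compound, the fraction recovered and the instrument's response. Native and labelled IAA suffer practically the same losses, so recovery cancels in the ratio R = native area / labelled area.

2. Plot R for the standards against their known molar ratio, q, of native to labelled IAA. Fit R = aq + b, and confirm that the samples fall within the calibrated range.

3. For each aliquot, invert the line to obtain q = (R − b) / a. If n nanomoles of label were added, the aliquot contained nq nanomoles of native IAA.

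4. Divide by the original aliquot volume, v, in millilitres. The filtrate concentration is C = nq / v, in micromoles per litre. No further recovery correction is needed, because the label went in before extraction. Average the aliquots.

5. Dilution conserves the amount of IAA. For a target concentration T in the same units, take 1000 × T / C millilitres of filtrate and make it up to one litre. If T exceeds C, the batch is too weak.

Prepare the dip fresh and shield it from light, which degrades IAA. Measure each new batch, since yields vary. This calculation sets the IAA dose, although other substances in the filtrate may also influence rooting.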